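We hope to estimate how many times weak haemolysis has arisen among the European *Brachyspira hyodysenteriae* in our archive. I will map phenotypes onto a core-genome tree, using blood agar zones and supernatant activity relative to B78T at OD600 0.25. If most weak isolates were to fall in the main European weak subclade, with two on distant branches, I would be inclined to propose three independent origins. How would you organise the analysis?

Two of your three origins would each rest on a single isolate, so secure those phenotypes first. An isolate outside that subclade can appear weak on agar and at OD600 0.25 but reach B78T's level at 0.55. Your tree could therefore be treating two different behaviours as one trait.

Regrow the two outliers with B78T, a known weak comparator and a subclade member. Take supernatants at OD600 0.25 ± 0.05 and 0.55 ± 0.05, and read sheep erythrocyte lysis at 450 nm against fresh broth and 2% Triton-X. Compare each with B78T of the same density. Then extend this to the other weak isolates, since their branch does not guarantee that they will stay low.

Should one reach the reference, compare twofold dilutions of the pair to check for saturation. Unless they part company at incomplete lysis, a reasonable coding is strong with a weak/strong note, retaining both values.

Reconstruct ancestral states from the revised coding, and count an outlier as a candidate origin of persistent weakness only if it remains below B78T in the denser culture.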